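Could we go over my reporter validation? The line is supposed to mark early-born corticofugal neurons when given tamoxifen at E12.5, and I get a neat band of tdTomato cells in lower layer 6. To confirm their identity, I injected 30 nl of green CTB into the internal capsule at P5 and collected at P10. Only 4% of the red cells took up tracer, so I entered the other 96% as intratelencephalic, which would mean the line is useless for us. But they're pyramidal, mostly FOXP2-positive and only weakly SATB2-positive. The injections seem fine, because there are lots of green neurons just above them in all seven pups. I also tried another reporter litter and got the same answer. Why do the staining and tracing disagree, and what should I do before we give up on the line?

Your line is probably fine, and the mistake is scoring untraced cells as intratelencephalic. Pyramidal cells in lower layer 6 with FOXP2 and weak SATB2 are very likely corticothalamic. Small internal capsule injections at P5 mainly label neurons born around E13.5 and can miss nearly all those born at E12.5, the cohort you are targeting. Green cells above the band don't show that you reached it, and repeating the injection would repeat the miss.

I'd proceed in this order:

1. Relabel the 96% as unclassified, then count CTB in red-negative, FOXP2-positive neighbors at the same depth. Similarly low labeling means the tracer missed that population.
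2. Follow the tdTomato axons in your existing sections, amplifying with anti-RFP if needed. Fibers in the capsule and thalamus support corticofugal identity, provided they don't come from red cells elsewhere.
3. Stain for TLE4, plus CTGF or complexin 3. An E12.5 induction can include layer 6b neurons, only some of which project to the thalamus.
4. Test IT identity directly by saturating the corpus callosum with 0.5% CTB at P5, when immature IT neurons broadly have axons there that cortical injections can miss. For somatosensory cortex, use about 460 nl at each of two sites and examine the opposite hemisphere at P10. If most upper-layer neurons and roughly a third of layer 6 are labeled, negative red cells are unlikely to be IT.
5. In other pups, inject 50 to 100 nl of 0.5% CTB where the red axons end in the thalamus, around P7 to P10, and collect four or five days later. This may also miss the earliest cells, so a negative is inconclusive.

I'd only give up on the line if the red cells show positive evidence of IT identity, such as substantial callosal labeling.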